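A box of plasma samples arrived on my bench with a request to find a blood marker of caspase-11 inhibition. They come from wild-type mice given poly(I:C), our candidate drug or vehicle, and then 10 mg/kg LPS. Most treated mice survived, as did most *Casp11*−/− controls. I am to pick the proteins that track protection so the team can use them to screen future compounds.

Rushing ahead could give me a marker of TLR4 blockade, because primed mice may still need TLR4 to die at this dose. Before choosing proteins, I'll find the lowest challenge that reliably takes primed *Tlr4*−/− mice to humane endpoints, watching beyond 48 hours. About 25 mg/kg in PBS is a provisional start to check in our colony. *Casp11*−/− mice must still do better, but I'll hold that dose even if only a quarter live. If the drug also protects *Tlr4*−/− mice there, I'll search fresh samples collected under those conditions.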